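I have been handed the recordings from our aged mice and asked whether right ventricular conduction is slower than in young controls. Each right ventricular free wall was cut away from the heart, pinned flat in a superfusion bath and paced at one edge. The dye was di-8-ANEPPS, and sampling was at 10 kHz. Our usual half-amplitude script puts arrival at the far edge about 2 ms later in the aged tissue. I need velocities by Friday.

An optical upstroke sums the light from all the stained tissue in view, including whatever lies beneath the surface. That matters in an intact mouse heart paced from the left ventricle, where the septum probably shows through the thin right wall. If it activates later, it can add a slow second phase and push the half-amplitude time back by about 2 ms. With such recordings I would map the upstroke shapes and retime by the derivative before believing a lag like this one.

These walls, though, were cut free and pinned in a bath. There is no septum under them, so it cannot contribute a second wavefront. The dye and sampling are also fast enough to resolve the rise. I have no reason to change the timing criterion.

I will keep the half-amplitude times, apply our normal signal quality checks and calculate velocity from distance and activation time, since the pieces may differ in length. Then I will compare the age groups along matching directions at the same pacing rate, with one value per mouse.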